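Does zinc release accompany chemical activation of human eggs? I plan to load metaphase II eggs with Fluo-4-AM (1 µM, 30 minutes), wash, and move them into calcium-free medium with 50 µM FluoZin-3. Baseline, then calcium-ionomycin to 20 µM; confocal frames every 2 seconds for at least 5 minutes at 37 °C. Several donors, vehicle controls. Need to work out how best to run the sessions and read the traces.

Let's put the amounts side by side. An egg is about 1 nL and might release, very roughly, tens of femtomoles of zinc. Each nanolitre around it holds 50 fmol of FluoZin-3, replenished by diffusion within seconds, so we expect a bright local signal that disperses. We need the impermeant dye and medium without EDTA or EGTA, which would compete for zinc.

Does bypassing sperm make release an artefact? Our question concerns chemical activation, so that only limits extrapolation to fertilisation. The reagent brings about 20 µM calcium, to which FluoZin-3 responds very weakly. Trace zinc in the stock, or membrane damage, could give a signal, but contamination would brighten the whole field, and rupture would cause abrupt Fluo-4 loss. An egg-free addition checks the former.

Timing matters more in practice. Ionomycin can empty calcium stores within seconds, and with little external calcium we expect one main transient. Two-second frames should catch it, provided we are already recording, and we cannot count on a second response.

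So we run the plan with one egg per fresh drop, moving it into calcium-free medium shortly beforehand. We record about a minute of baseline, add ionomycin gently during acquisition, and keep settings fixed and the detector unsaturated. Since both dyes are green, we read calcium inside the egg and zinc in a ring outside it, checking spill once without FluoZin-3. We expect a calcium rise with an outward-spreading zinc burst at or shortly after its onset, mostly within the first couple of minutes. That pattern, absent with vehicle, would show that zinc release accompanies chemical activation.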